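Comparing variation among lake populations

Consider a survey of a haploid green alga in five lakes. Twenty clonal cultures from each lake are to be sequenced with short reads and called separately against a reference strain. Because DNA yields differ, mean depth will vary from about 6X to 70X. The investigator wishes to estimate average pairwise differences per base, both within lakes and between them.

Begin by masking unreliable calls in each culture. For every pair, compute d = D/L, where L counts all positions called in both, including invariant positions, and D counts those that differ. The mean within a lake is π, and the mean between two lakes is Dxy.

It is common to admit only positions called in all or almost all samples. In individually called haploid fruit flies, this practice sharply underestimates diversity, because the excluded positions are unusually variable. Its strictest form also reduces the trend with depth, giving a false appearance of correction. The effect in an alga must be checked directly.

Prepare plots of within-lake distance and distance to the reference strain against depth, using both filtered and unfiltered data. When lakes share a plot, measure distance to a panel about equally related to all of them, so that ancestry is not mistaken for depth.

Discard the filter if it lowers per-site diversity or shifts cultures toward the reference, whatever it does to the slope. Where unfiltered distance rises with depth, analyze cultures above the point at which it levels off, replot, and compare the remaining trend with the differences among lakes. Where neither effect appears, retain the existing pipeline.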